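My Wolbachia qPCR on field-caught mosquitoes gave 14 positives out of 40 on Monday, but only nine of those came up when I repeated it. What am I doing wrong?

Possibly nothing. My best bet is that those five have so little Wolbachia DNA that they only amplify some of the time, which is common in field mosquitoes. Look at Monday's Cqs. If the five were around 35 or later and the nine were earlier, you're probably at the detection limit.

The other main candidate is false positives on Monday, from contamination or, with SYBR, primer dimers. Check the melt peaks, the negative controls, and whether the five sat beside strong positives. If they were strong on Monday, or the other nine and your positive control also came up later on the repeat, suspect a plate mix-up or tired reagents and use fresh aliquots.

Rerun the five in triplicate, neat and diluted 1:5, with several water wells, an extraction blank and a dilution series of your control. Add a mosquito gene to check the DNA. Scattered late hits with clean blanks suggest low copy number, better results on dilution mean inhibition, and signal in the blanks means replacing reagents and cleaning up.

Set your rule beforehand, such as two of three wells positive, and apply it to all 40, since some negatives may be borderline too. For now, report nine confirmed and five equivocal. Confirm any that matter with a second gene, as traces can also come from parasites or tubemates.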